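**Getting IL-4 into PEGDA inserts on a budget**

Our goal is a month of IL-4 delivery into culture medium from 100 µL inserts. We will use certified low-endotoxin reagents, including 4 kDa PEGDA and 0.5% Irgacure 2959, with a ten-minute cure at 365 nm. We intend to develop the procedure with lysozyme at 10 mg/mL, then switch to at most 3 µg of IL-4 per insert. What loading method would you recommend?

**Best answer**

Endotoxin is the customary worry with immune signals, but your certified reagents address it.

The weak point is rehearsing with hundreds of times more material than you will finally use. If some stage takes a small, fairly constant cut, the rehearsal will show excellent recovery while the real run is left with next to nothing.

Photocuring appears to be such a stage, probably because its radicals injure or attach a limited mass of protein. Lysozyme at your concentration releases completely after being cured in, so your development work would endorse simply mixing it into the precursor. IL-4 treated that way, at 30 µg/mL, gives under 2% detectable release. You would have optimised a method that wastes the expensive protein.

Load by soaking finished inserts, and pilot with IL-4 itself at its working concentration. Prepare 10% PEGDA with your initiator and 5% 3-sulfopropyl acrylate potassium salt, an anionic comonomer that makes this positively charged cytokine leave over weeks. Cure without protein or oxygen. Each insert then needs five days in 5 mL PBS at 37 °C, sterilisation and three rinses. Finally, leave it for 24 hours at 37 °C in 500 µL of IL-4 at 2 µg/mL. That costs only 1 µg per insert, leaving enough for a gel-free tube, against which you can compare the spent soak to find the true uptake.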